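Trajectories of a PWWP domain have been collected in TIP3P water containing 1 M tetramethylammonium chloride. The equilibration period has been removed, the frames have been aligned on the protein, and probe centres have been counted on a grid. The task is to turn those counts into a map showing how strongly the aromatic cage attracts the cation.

A dispersed probe with bulk number density ρ contributes an expected N₀ = ρvF counts to a voxel of volume v over F frames. This baseline can fail for aromatic probes, which may π-stack even when charged and then need repulsive ring-centre dummies. Tetramethylammonium has no aromatic ring, so the ordinary derivation applies without that correction.

Near the protein, Boltzmann weighting changes the count to N = N₀ exp(−ΔG/RT). Rearranging gives ΔG = −RT ln(N/N₀). Measure ρ far from the protein and apply this to the existing grid. Negative values mark favourable positions.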